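The dye PKH26, given through the nose, is meant to mark a mouse's resident lung macrophages. During allergen challenge, dendritic cells can briefly acquire it too, possibly by eating labelled cells. Checks at the start and finish miss this episode. More generally, two matching observations cannot show that nothing happened between them.

**Worked case**

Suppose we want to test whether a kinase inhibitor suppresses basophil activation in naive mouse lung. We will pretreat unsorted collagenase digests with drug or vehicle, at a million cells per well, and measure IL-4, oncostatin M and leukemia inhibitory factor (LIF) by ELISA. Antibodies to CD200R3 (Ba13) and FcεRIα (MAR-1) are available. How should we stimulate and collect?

This response also unfolds out of sight, and could end before we look. Stimulation corresponds to the allergen challenge, and LIF to the passing dye signal, although no shared mechanism is implied. LIF can be raised at 3 hours but not at 24, so next-day collection could leave no induction for the drug to suppress.

The antibody choice must come from experience. For unknown reasons, Ba13 at 1 µg/mL can induce none of these cytokines, despite Cd200r3 expression.

Use MAR-1 at 1 µg/mL without priming, and take supernatants at 3 hours, when spontaneous release is lower. Give drug and vehicle their own isotype wells. As laboratories disagree, pilot both antibodies at both times in vehicle, and confirm that each cytokine rises before testing its inhibition.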